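At 30°C, yeast storing fat only as steryl esters make so few droplets that losing seipin, a key assembly protein, barely shows. At 37°C droplets multiply and the defect is plain, probably partly because there is more fat to package. Damage is hard to see in machinery that is hardly used.

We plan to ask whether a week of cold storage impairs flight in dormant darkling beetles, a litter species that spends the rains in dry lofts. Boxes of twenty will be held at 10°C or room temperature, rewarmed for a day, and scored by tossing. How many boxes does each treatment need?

Replication assumes that the test calls on the function being compared. If it does not, healthy and damaged groups look alike at any sample size.

| Yeast | Beetles |
|---|---|
| Seipin loss | Possible cold injury |
| Growth at 30°C | Tossing |
| Growth at 37°C | A reason to escape |

Cold could thus be wrongly declared harmless. The useful stimulus, however, is particular to the animal, and here it is wetness.

Dormant darkling beetles may ignore a toss although able to fly, probably for lack of motivation. Place each batch on a wet earthen tile half covered by water and clear of the tray walls, so that flight is the way out. Pilot this with unchilled boxes, fix an observation time beyond the slowest takeoff, and calculate replication from the variation between boxes. Count boxes as replicates, since beetles may set one another off.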